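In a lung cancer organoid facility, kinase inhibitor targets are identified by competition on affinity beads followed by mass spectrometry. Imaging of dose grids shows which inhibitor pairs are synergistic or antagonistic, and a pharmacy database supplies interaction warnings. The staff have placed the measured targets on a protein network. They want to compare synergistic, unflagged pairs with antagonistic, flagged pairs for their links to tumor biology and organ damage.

Each binding profile supplies several starting points on the network. Numerous or central targets can be near almost anything, and shortest paths record only the best route. This may explain why synergistic, unflagged pairs tend to lie closer to both tumor and toxicity genes, making closeness a poor guide to risk. That explanation is untested, so check it with unrelated gene sets and random targets matched for number and degree.

To measure preference, give every pair one unit of probability, divided equally among its targets as p₀. Let half spread and half restart by iterating p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix. Targets score highly by construction, so remove them. The long tail carries little signal, so cut the sorted probabilities at their elbow. Test the retained ranking for positive enrichment in disease and toxicity sets separately, and compare normalized scores by rank-sum tests.

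Synergistic pairs should lean toward disease genes, and flagged pairs toward general toxicity and liver injury. Cardiac and neural toxicity can remain inverted.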